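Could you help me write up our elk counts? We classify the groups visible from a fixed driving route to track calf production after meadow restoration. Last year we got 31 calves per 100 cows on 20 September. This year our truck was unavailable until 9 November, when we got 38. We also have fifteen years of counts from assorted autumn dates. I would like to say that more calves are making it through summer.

First, measure what those 50 days could contribute. In caribou, observed ratios can increase during autumn despite deaths, possibly because mothers join conspicuous groups later. Your elk may differ, so use your own records before treating November as the tougher test.

Fit ratio against day of year and year, confirming that dates haven't simply drifted later annually. With daily slope b, your adjusted difference is 7 − 50b. Recalculate at both confidence limits, even if b is nonsignificant, and add sampling error. Claim an increase only if it stays above zero.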